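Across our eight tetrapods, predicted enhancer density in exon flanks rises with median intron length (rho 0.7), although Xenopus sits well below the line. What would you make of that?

I'd call it suggestive. It fits the idea that exons flanked by long introns need more enhancer support, but with eight species, rho 0.7 gives a two-sided p of about 0.06, and shared ancestry makes the evidence weaker still. A split between mammals and the rest could produce most of it.

For Xenopus, I'd consider these in order:

1. The motif list may be responsible. Mammalian motifs could undercount frog enhancers, but a species' own predicted list can carry artefacts too. Check that yours is A-rich, like many verified enhancers, and favours the amino acids enriched near frog exon boundaries. Rescan all eight with a common set that passes, and distrust a gap that depends on the list.
2. Base composition may be shifting the score. Express density relative to shuffled motifs or synonymously shuffled exons, and see whether the gap closes. Synonymous shuffling is conservative, since it discards enhancer signal carried by amino acid choice.
3. Annotation or gene sampling may differ. Recalculate both variables on shared orthologous internal exons, and if this is the allotetraploid X. laevis, use one subgenome or substitute X. tropicalis.

If it stays low, repeat expansion may have lengthened its introns without a matching change in enhancers, though you'd need more amphibians to argue that.

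The stronger test is within species. Regress each exon's enhancer density on log flanking intron length, controlling for GC, exon length and splice site strength. A positive slope in all eight, including Xenopus, would be much more convincing. Keep the frog in the comparative plot, and report a phylogenetic regression with and without it.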